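An immunologist would naturally assume that a B cell stained by a fluorescent bacterial sugar makes antibody against it. But capsule sugars from group B Streptococcus also stain other B cells, probably through Siglec receptors that bind their sialic acid, and the count comes out too high.

A touch researcher might equally trust Atoh1-CreERT2, a genetic label for sensory Merkel cells in mouse skin. In the mouth it can mark mostly other cells, whose responses to pressure get ascribed to Merkel cells. The mechanisms differ, but each mistake equates being labelled with being the intended cell.

**Exercise**

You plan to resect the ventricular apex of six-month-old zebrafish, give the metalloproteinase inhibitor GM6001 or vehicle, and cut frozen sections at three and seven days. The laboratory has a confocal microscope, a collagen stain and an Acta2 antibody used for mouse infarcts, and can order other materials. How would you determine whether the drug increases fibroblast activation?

**Solution**

The convenient choice would let a single stain, imported from another species, decide what cells are. Any other population that takes the stain then swells the total. Here Acta2 corresponds to the Merkel label, and fish heart to the mouth. Interstitial Acta2+ cells do increase under GM6001, but they lack a col1a2 fibroblast reporter, so essentially the whole rise could be misassigned. Unlike stray probe binding, this calls for identifying the cells, and a blocking step won't do that.

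You also need a fact particular to this model: its fibroblasts activate without detectably inducing acta2. Acta2 counts therefore cannot answer the question, even under the name "myofibroblast-like".

Use col1a2 or tcf21 reporter fish, include uninjured hearts, and add fli1a to distinguish endocardium, which also transcribes col1a2. If you stain Acta2, exclude vessel-associated cells and score about 650 cells per heart, expecting almost no overlap with the reporter. Measure activation itself by fibroblast abundance and by postnb and fn1a/b expression within fibroblasts.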